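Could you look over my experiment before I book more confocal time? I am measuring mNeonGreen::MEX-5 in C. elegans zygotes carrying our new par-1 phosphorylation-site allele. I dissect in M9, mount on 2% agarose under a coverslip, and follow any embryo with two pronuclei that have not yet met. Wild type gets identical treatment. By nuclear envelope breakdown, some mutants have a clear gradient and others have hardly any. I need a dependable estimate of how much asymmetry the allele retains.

Your entry rule is the first thing to fix. Two separate pronuclei are visible while polarity is still being established, and coverslip pressure then can make a weak mutant variable. Wild type usually copes, so identical handling does not cancel the effect.

1. Set up the confocal and pad before cutting worms. Mount immediately, note the time of coverslip contact, and stage at once, recording the delay.
2. Before viewing fluorescence in either strain, accept only zygotes already between maternal pronuclear migration and envelope breakdown. These polarized inside the mother.
3. If all are younger or ambiguous, dissect again. Waiting would let them polarize under pressure.
4. Image the midplane at breakdown. From a wide lengthwise stripe, calculate (anterior − background)/(posterior − background), using fixed fractional windows and background from untagged embryos.
5. Plot ratios against mounting stage. If the youngest accepted mutants are shifted or noisier, set a later cutoff for both strains and confirm it with fresh embryos.

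The rule comes from a single par-1 mutant. A separate early-mounted group, also measured at breakdown, would test whether yours is sensitive.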